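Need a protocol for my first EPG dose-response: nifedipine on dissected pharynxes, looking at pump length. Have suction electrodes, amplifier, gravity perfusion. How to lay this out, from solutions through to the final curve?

Run a cumulative series, with each pharynx as its own control. Make Dent's saline (in mM: 140 NaCl, 6 KCl, 3 CaCl2, 1 MgCl2, 10 HEPES, 10 glucose, pH 7.4) with about 1 µM serotonin to sustain pumping. From 30 mM nifedipine in DMSO, prepare 0.1, 0.3, 1, 3, 10 and 30 µM fresh, matching DMSO at 0.1% throughout, including baseline. Wrap reservoirs and tubing in foil because nifedipine is light sensitive, and check the top dose for precipitate.

Cut young adults just behind the terminal bulb, suck the nose into a snug saline-filled electrode, and sample at 2 kHz or more. Perfuse at 1 to 2 ml/min, timing bath exchange with dye beforehand. After five stable minutes, apply each dose for about five minutes, then wash, although recovery may be partial. Aim for eight pharynxes, interleaved with vehicle-only runs to measure rundown. If that is substantial, use one dose per pharynx.

Over each dose's last minute, measure from the E spike to both R (corpus repolarisation) and the small, later r (terminal bulb), since E to R can miss a prolonged bulb contraction. Mark r by hand, blind to dose, scoring unclear ones as missing. Don't assume shortening: the related EGL-19 blocker nemadipine-A can lengthen paced wild-type pumps. That may not hold in every preparation or for nifedipine, so check by filming the grinder. Record rate too, since it affects duration, and score arrest separately rather than as zero length.

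Plot each median duration as a percentage of baseline against log concentration, fit a Hill curve per pharynx, and average the log EC50 values. Without a plateau, report the effect at each dose instead.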